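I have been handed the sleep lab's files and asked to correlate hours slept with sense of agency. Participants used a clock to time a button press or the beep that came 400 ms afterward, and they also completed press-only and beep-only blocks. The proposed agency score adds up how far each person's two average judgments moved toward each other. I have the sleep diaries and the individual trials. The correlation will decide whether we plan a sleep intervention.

I need to establish what that score measures first. Tired people might sometimes report the wrong event. Each mean would move by about that error rate times 400 ms, so confusion alone could produce my correlation.

I'll fix each person's press and beep distributions from baseline, placing both on a press-relative axis. Then I'll fit their untrimmed trials as a mixture, with probability p of drawing from the unrequested event, and compare AIC with baseline-only and causal-inference models. I'm committing now to showing the correlation with and without people best described by false reports.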